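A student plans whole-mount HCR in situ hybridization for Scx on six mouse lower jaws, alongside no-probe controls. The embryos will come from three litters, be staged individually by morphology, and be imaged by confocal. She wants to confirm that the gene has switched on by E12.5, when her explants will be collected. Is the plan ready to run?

Variation between littermates is the obvious worry, but individual staging deals with it.

More interesting is that a reagent must work its way into a compact mass, where whatever it fails to reach goes uncounted. Protein clumped on beads similarly yields fewer identifications after cool digestion than after a hot protocol, possibly because the enzyme cannot get inside. In the jaw, whole mounts can miss faint early Scx, probably through poor probe access, so dating its onset requires fresh-frozen sections.

That error, however, only makes a gene seem late. Whole mounts show jaw Scx at E12.5, and any earlier expression that they overlook leaves her answer unchanged. She should run the plan as written, score signal above the controls, and report that Scx is on by E12.5.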